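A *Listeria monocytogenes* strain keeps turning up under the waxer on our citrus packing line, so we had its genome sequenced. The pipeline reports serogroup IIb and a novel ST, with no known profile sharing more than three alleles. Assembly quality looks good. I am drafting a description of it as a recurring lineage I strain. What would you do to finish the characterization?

Your pipeline calls IIb by finding ORF2819, a marker that some lineage III strains share. Because lineage III can be common where fruit is packed, a IIb call with such an unfamiliar ST cannot establish lineage I, although that remains the usual answer.

Compute core-genome MLST allele differences between your strain and references from lineages I through IV, then draw a neighbor-joining tree. Name the lineage it clearly clusters with, whatever the serogroup suggests, and list IIb separately. Until then, your draft should say "lineage unconfirmed (I or III possible)."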